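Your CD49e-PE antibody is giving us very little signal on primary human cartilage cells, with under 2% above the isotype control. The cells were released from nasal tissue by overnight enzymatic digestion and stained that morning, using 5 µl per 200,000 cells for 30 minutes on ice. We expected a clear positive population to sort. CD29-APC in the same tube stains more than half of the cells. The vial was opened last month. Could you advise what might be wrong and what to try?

Your antibody may well be fine, as freshly digested nasal cartilage cells can show almost no CD49e while most stain for CD29. Expression may be low to begin with, or the overnight digestion may have damaged the epitope. Collagenase preparations contain other proteases, and epitopes differ in sensitivity, so CD29 can survive while CD49e is lost.

Let the cells recover in serum-containing medium for 24 to 48 hours, lift them briefly with Accutase or EDTA, and restain. Alongside them, stain cultured fibroblasts or passaged chondrocytes, which should be clearly positive. If these stain well, expose some to your digestion mix, since loss of signal would implicate the enzymes.

If the control is negative, suspect the reagent or detection. Compensation beads will check PE fluorescence and your cytometer settings. If the beads are dim despite correct settings, or bright while the control stays negative, send us the lot number and plots so we can investigate the vial.

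Your staining conditions are reasonable, although titrating 2.5, 5 and 10 µl is worthwhile. Include a viability dye and gate against a fluorescence-minus-one control, because debris and autofluorescence can hide a dim population.

Culture itself raises CD49e, so recovered cells may be broadly positive and you may need to sort the brightest fraction. If you need fresh cells, mince finely, omit any pronase or trypsin, and try four to six hours in collagenase. For progenitors, the fallback is 20 minutes of adhesion to dishes coated with 10 µg/ml fibronectin, followed by low-density cloning and a test of sustained proliferation. Adhesion alone may enrich little, because about half of septal cells can attach despite scant CD49e staining. This varies between labs, so count what attaches and compare it with unattached and unsorted cells.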